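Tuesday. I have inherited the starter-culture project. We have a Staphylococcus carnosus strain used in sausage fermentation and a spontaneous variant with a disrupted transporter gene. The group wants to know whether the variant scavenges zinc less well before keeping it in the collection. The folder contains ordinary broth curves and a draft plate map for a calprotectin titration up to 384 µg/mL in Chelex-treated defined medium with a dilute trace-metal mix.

What would stop the parent growing on this plate? I need the answer to be zinc alone, but calprotectin will take the trace manganese as well. Then both strains could fail together, and I would pass a defective variant as normal.

So manganese belongs in the main series. I will replace the trace mix with individual salts, keep calcium, magnesium and iron supplied, omit zinc and bring manganese to 25 µM. My top dose binds 384/24 = 16 µM, which leaves about 9 µM over.

Alongside that I want series with zinc at 25 µM, with both metals and with neither. I will look over the curves and scale growth at around 10–12 hours to each strain's matching wells without protein. A deficit with manganese alone that zinc removes would point to poor uptake. I would follow that with TPEN and complementation.

Reports from other groups disagree, and I cannot assume this transfers to our species. Tomorrow I will check manganese tolerance, timing and dose range. Minimal zinc goes in only if a strain fails in the manganese medium without calprotectin.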